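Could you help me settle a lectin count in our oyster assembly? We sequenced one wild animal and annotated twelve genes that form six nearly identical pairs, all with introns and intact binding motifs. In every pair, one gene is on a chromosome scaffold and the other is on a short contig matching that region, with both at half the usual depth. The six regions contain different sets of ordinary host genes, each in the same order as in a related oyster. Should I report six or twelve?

Plan on six, with a routine confirmation of allelism. Matching flanks deserve a wider investigation when the same long block recurs at separate genomic sites, because a large integrated virus can bring a host-like gene to each one. Your pairs occupy six different, conserved host neighborhoods, with no common element connecting them. There is no call for viral reconstruction, and half depth on both partners points to uncollapsed haplotypes.

Align each short contig to its chromosome and confirm that it represents an alternative version of the same interval. Check the assembly graph or long reads to see that the two versions connect to the same sequence on either side.

Next, move the confirmed alternatives into a separate haplotype file, either manually or with purge_dups, and inspect what was removed. Remap the reads to the primary assembly. Depth at the retained loci should rise to about the normal diploid level.

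Finally, repeat the lectin search. If those checks agree, report six host loci and keep the other six sequences as their alleles.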